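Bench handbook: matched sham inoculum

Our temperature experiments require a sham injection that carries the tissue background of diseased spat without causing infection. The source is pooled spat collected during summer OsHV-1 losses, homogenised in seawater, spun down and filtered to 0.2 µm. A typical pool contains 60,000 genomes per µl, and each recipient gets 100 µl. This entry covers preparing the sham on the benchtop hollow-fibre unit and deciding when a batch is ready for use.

1. Fit the 500 kDa cartridge. The 750 kDa grade looks adequate on size alone but can leak around 5% of the virus. Here that means some 300,000 genomes per injection, potentially as deadly as the untreated pool.
2. Concentrate tenfold, then top up both fractions to the initial volume with virus-free seawater. Equal volumes make the readings comparable.
3. Measure genomes per µl by qPCR and multiply by 100. The dose left per oyster matters more than the percentage removed.
4. Examine SYBR Gold-stained samples on 0.02 µm filters. Similar particle and genome counts make free DNA an unlikely explanation, though phages can inflate counts.
5. Inject susceptible spat with permeate, retentate, feed or seawater, and follow survival. This step decides release, because qPCR cannot measure infectivity. The feed should kill, and the permeate group should match seawater.
6. Refilter failed batches or move to 300 kDa, accepting probable protein loss.
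7. Label passing batches "no infectivity detected". Survival cannot exclude traces of virus, and the 500 kDa recommendation is too lightly tested to replace batch checks.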